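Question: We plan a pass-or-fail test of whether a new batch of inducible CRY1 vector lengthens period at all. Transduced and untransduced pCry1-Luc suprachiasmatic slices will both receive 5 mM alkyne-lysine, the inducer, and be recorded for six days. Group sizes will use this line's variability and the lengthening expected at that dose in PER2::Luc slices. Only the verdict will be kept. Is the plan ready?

Model answer: An effect of the inducer alone is covered, since untransduced slices receive it too.

A subtler issue is that the expectation comes from a line with a fusion protein in its clock, and an appendage can change how much a second alteration matters. A tag can likewise make a deletion seem to ruin DNA binding, probably by masking a spare contact surface. Here, possibly because its PER2 is native, pCry1-Luc gives up to twice the lengthening of PER2::Luc, and responds at a lower dose.

That would mislead anyone transferring a magnitude or a threshold. This test asks only whether lengthening occurs. Both lines lengthen at 5 mM, and the groups are sized for the smaller response, so a larger one merely makes a working batch easier to recognise. An inactive batch gives none in either line. Run the plan as written.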